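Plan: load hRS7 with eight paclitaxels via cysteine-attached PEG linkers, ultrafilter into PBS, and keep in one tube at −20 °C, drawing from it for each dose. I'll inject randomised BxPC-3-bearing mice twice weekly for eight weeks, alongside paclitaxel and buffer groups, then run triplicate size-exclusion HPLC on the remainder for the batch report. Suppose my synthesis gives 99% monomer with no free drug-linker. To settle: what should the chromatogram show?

I'm starting with 99% monomer, but the sample reaching the column is what remains after dosing, so I need to follow its history. Eight cysteine attachments use up all four interchain disulfides, leaving the chains held together noncovalently and carrying eight very hydrophobic paclitaxels. PEG offsets some of that stickiness, and the chains should stay together on a native column, but I expect less tolerance of stress than the parent antibody has.

Then there is the single tube. Twice-weekly dosing for eight weeks means about sixteen freeze-thaw cycles without cryoprotectant. As PBS freezes, disodium phosphate crystallises and the remaining liquid can fall from pH 7.4 to roughly 4 or 5. Protein and salt concentrate many times over, while ice surfaces encourage unfolding. At −20 °C, some concentrated brine can also persist between doses. Even an illustrative half percent of aggregation per cycle would leave only about 91% monomer, and damage on that scale is quite plausible for this conjugate.

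Could paclitaxel also come off? An ester attachment can hydrolyse, but the time spent thawed is short, so I expect that to be secondary to aggregation.

I therefore expect a reduced monomer peak with an earlier-eluting dimer shoulder and larger aggregates, possibly with low total recovery. The exact percentage needs measuring. Precipitate lost to the tube, filter or guard column could flatter the monomer figure, so I'd compare total peak area and concentration with the fresh material. The triplicates would describe the leftover sample, not the batch as made or the early doses. I'd run the batch-report chromatogram straight after synthesis, formulate in something like histidine with sucrose or trehalose and a little polysorbate, and store single-use aliquots at −80 °C. A once-thawed aliquot tested before dosing and another at week eight would show what the mice received.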